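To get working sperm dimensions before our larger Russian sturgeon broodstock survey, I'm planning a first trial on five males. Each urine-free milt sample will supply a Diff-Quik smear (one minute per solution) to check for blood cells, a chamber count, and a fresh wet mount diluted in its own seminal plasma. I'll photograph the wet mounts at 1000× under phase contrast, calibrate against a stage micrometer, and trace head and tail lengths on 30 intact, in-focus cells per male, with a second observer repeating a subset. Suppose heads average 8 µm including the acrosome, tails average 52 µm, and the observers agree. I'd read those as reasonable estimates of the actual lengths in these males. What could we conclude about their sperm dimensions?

The quantity wanted is the length of the cells as they exist in milt, so the first consideration is whether preparation changes it. Drying, fixation and staining can shrink or swell sperm heads, which would matter if the Diff-Quik smears were being measured. However, the smears serve only to check for blood cells, and all lengths come from fresh wet mounts.

Wet mounts could introduce their own distortion, since water or urine activates sturgeon sperm and can swell heads and curl tails. Here the samples are urine-free and diluted in their own seminal plasma. The cells therefore remain in their native osmotic and ionic conditions, which also keep them quiescent for photography.

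Next, the optics must serve both a short head and a long, thin tail. The stage micrometer fixes the scale, which observer agreement alone could not do. Resolution at 1000× is roughly 0.3 µm, and the phase halo may blur an endpoint by a similar amount. That is about 4% of an 8 µm head and under 1% of a 52 µm tail. Even missing a micrometre or two of faint tail tip would cost only 2–4%, which is acceptable for working dimensions.

Tracing accounts for curvature within the image, while requiring cells to be in focus limits foreshortening. With a depth of field below a micrometre, even a head with one end a full micrometre higher would appear less than 1% shorter. Choosing intact cells excludes broken tails and appropriately makes the result a description of undamaged sperm.

Finally, if cell lengths vary by around 10%, thirty cells give each male's mean a standard error near 2%. Five males would say little about the whole broodstock, but the proposed reading is confined to those five.

On the supposed results, it is reasonable to conclude that intact sperm from these males have heads averaging about 8 µm, including the acrosome, and tails averaging about 52 µm. The trial can go ahead as planned.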